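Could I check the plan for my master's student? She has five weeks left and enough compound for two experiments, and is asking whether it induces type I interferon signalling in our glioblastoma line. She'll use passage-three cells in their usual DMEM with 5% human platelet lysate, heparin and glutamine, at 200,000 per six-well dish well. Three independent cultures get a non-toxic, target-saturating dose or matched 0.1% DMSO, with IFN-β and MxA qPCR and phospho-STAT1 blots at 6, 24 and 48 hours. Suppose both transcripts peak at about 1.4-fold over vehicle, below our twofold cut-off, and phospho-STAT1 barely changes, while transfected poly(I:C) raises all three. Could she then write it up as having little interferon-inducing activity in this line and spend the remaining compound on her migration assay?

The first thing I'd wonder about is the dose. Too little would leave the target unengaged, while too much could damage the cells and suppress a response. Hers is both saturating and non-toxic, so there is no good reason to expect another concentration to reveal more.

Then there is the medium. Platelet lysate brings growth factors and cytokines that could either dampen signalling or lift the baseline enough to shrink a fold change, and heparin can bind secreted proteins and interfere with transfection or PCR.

Does poly(I:C) answer both worries? It shows that the assays work and the pathway can respond, but so powerful a stimulus could rise above a background that hides a moderate one. Matching the DMSO doesn't help, since every well gets lysate. Nothing in her plan tells me whether the vehicle cells are at rest.

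I couldn't tell from the ingredients whether lysate actually switches this pathway on. There is limited experimental evidence that it can, raising phospho-STAT1 and both of her transcripts in glioblastoma cells compared with fetal bovine serum. How much it does so in your line is unknown, so 1.4-fold could be either a weak effect or a substantial one divided by a large baseline.

So no, I wouldn't write it up on those results. Since she hasn't started, I'd move the cells into 10% fetal bovine serum without heparin now and allow two or three passages, which should fit within five weeks. I'd compare untreated cells with a parallel lysate culture, which costs no compound, to confirm a low baseline in serum. Then she can run the planned experiment in serum. If the compound stays below twofold there while poly(I:C) works, she can report little activity and use the second portion for migration.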